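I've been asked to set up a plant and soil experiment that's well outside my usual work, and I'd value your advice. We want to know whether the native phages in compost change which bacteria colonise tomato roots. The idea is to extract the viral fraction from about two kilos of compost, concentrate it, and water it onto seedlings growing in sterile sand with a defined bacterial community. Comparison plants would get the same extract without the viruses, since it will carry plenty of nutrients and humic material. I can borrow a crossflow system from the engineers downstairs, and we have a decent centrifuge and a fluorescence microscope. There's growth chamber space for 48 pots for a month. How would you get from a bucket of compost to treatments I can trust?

I'd concentrate the viruses by 100 kDa crossflow and use the permeate as your control. Pilot it on 100 g first.

Shake the compost for 30 minutes in about three litres per kilo of buffered 1% potassium citrate. Sieve, spin at 5,000 g for 20 minutes, then filter through 0.45 and 0.22 µm. Concentrate to about 300 ml and wash with five to ten volumes of dilute plant nutrient solution containing magnesium, since citrate feeds bacteria. Collect your control permeate after this exchange so the buffers match. Filter-sterilise both, plate for contamination and refrigerate.

Humics concentrate with the viruses, so add an autoclaved concentrate control, accepting that heat alters some chemistry. Use 12 randomised pots each of live concentrate, autoclaved concentrate, permeate and nutrient solution. Dose at bacterial inoculation and a week later, then harvest roots at three to four weeks for 16S profiling and qPCR. Trust effects where live concentrate differs from both extract controls.

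Count particles with SYBR Gold on 0.02 µm filters to check recovery and removal. Above all, spot the pilot concentrate on lawns of each community member, because compost phages may not infect your strains. If none gives plaques, add bacteria isolated from that compost before committing the chamber. Test the permeate on those strains too and refilter it if it gives plaques, since cutoffs are nominal and a few escaped phages could multiply in your control pots.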